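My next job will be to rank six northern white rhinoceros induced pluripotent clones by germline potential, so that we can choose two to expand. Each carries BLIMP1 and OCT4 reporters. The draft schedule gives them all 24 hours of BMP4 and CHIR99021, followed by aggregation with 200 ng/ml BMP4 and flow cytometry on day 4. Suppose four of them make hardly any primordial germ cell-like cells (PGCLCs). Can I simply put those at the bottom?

I can't on that evidence alone. Following this preinduction, aggregate BMP4 can hold down the PGCLC percentage in a line that induces efficiently without it. A ranking at one dose could therefore make me throw away a capable clone. I don't know which of these six, if any, respond that way, so each needs its own comparison.

For every clone, I'll divide a single preinduced batch among 0, 60 and 200 ng/ml BMP4, leaving the other supplements alone. The BMP4-free wells are contenders, and using them as negatives could gate away my best cells. Undifferentiated cells will set the BLIMP1 boundary, and reporter-free cells will set the OCT4 boundary.

I'll tabulate the day 4 double-positive percentage alongside yield, calculated as positive fraction times live cells per aggregate. Wherever zero comes first, I'll confirm SOX17, TFAP2C and OCT4 by staining and run it again. A clone that fails at every dose needs another look at preinduction and WNT inhibition.

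Then I'll rank the clones at their own best doses and expand the top two.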